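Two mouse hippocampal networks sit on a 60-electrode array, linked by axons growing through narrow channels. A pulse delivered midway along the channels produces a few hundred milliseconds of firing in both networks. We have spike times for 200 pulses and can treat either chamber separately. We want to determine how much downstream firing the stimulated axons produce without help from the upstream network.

Most people would first silence the upstream chamber with tetrodotoxin (TTX). To see why that fails, follow the spikes. Each pulse sends one volley forward and another backward, and the backward volley can start a burst that feeds downstream. Schematically,

R = a × (D + sU).

Here R is the downstream response, a is axonal excitability, D is the forward volley's effect, s is upstream synaptic efficacy, and U is the upstream burst's contribution. Isolating D requires s = 0 while a stays near 1.

TTX removes the burst but can also drive a toward zero, probably by entering the channels despite counterflow. Most of R is then lost. Downstream spontaneous firing does not require a, so it can look healthy.

Glutamate antagonists reduce s and spare a. Therefore, apply CPP and CNQX upstream at 50 µM each, keep the downstream fluid 2 mm higher, wait 20 minutes, and stimulate again.

Evidence across devices is lacking, so verify that upstream responses disappear while R survives. Note that D still includes downstream recurrent firing.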